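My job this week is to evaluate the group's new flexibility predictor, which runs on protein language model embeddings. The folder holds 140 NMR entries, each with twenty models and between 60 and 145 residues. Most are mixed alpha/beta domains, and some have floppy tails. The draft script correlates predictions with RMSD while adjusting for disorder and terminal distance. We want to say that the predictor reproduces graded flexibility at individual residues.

What is the dumbest thing that could pass this script? A loop detector could. Internal loops usually spread more than helices and strands, and neither covariate accounts for them. So I need to build that detector and see whether we beat it.

I'll run PSIPRED on all 140 sequences and set helix to 1, strand to 2 and coil to 3. Reading states off the coordinates would give it an unfair advantage. For the target, I'll superpose ten-residue sliding windows and average each residue's RMSD across its windows. Each entry then gets two Spearman correlations, with tied ranks averaged, and their difference, ours minus the rule's. Our claim stands only if the median difference is positive and a Wilcoxon signed-rank test supports it. A disorder predictor and DynaMine's 1−S² can go in the same table.

Readers will also need a scale. I'd expect roughly 0.7 from CABSflex given one experimental model, but that guide is thinly supported, so I'll run it here and count entries reaching 0.6 and 0.7 for every method. Even a win won't establish amplitudes or timescales.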